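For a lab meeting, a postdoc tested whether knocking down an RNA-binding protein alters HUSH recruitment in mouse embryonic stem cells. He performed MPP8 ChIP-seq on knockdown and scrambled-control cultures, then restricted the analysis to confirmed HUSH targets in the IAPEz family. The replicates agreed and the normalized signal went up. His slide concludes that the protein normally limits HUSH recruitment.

IAPEz elements are also bound by TRIM28, with which MPP8 associates independently of HUSH. The signal could therefore rise even if HUSH were leaving these confirmed targets. He should profile the defining subunit, TASOR, preferably endogenously tagged, in both cultures. He should then compare normalized log2(knockdown/control) for both proteins, separating sites with and without TRIM28. If TASOR drops as MPP8 climbs, HUSH has been lost and independent MPP8 binding has grown. Meanwhile, the slide should say that MPP8 increased and that HUSH occupancy there is undetermined.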